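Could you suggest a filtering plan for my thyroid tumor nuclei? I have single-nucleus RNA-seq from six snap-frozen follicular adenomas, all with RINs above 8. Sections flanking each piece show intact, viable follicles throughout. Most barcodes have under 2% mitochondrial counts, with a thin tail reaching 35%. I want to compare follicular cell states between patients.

Use the ordinary cutoff. A ceiling near 50% is useful when tumor cells were dying in the patient, as in necrotic anaplastic carcinoma, because mitochondria-rich profiles can then hold much of the malignant population. Your flanking sections are viable throughout, so the tail most likely represents cytoplasmic carryover or ambient RNA.

Correct for ambient RNA, remove doublets, and start with floors of 500 UMIs and 300 genes. Then exclude nuclei whose mitochondrial UMIs exceed about 5% of their total, record each patient's losses, and proceed to your follicular comparison.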